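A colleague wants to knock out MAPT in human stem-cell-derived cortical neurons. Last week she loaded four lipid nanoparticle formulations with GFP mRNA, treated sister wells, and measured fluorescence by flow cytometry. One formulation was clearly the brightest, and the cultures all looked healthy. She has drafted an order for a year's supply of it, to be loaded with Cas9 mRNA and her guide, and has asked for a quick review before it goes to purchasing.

A particle's performance depends on its cargo. GFP fluorescence shows delivery of one short transcript, whereas editing needs a much longer transcript and a small guide working in the same cell. Even in identical neurons, a formulation several times brighter than a rival can edit less than half as well. Allowing for saturation will not rescue the prediction, because saturation narrows a lead without reversing it.

She should hold the order and compare editing with all four candidates.

1. Treat the GFP run as a check on delivery and toxicity. Keep the dim formulations, make sure the compositions vary, and buy only small amounts.
2. Load each with Cas9 mRNA and the same chemically modified MAPT guide at 1:1 by mass. Start with 125 ng total RNA per 20,000 cells in 100 µL. Add a lower dose to reveal differences that saturation might hide, and use at least three wells per condition.
3. Measure viability and sequence the target at about two weeks. Indels can keep accumulating that long in neurons, so an early harvest can understate editing.
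4. For each pair of candidates, divide one mean indel fraction by the other at the same dose and time. Weigh that ratio alongside survival.
5. Confirm the leader with fresh particles and a new differentiation before ordering. If its advantage lies within batch variation, decide on toxicity and cost.
6. Retest if the cargo changes. An added siRNA needs comparison with both a nontargeting siRNA and particles holding only Cas9 mRNA and guide, at equal total RNA.

The evidence for reversals is narrow and does not establish their frequency or cause. Her favorite may still win, but until she sequences, she knows neither which formulation edits best nor by how much.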